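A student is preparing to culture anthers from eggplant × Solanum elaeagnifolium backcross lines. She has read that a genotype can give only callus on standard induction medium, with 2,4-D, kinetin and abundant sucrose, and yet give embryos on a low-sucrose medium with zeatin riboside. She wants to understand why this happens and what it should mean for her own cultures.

**Why does the outcome change?**

The induction medium determines which kind of growth these genotypes produce, but the responsible ingredient has not been identified. Leaving out 2,4-D, lowering the sugar and supplying zeatin riboside are all candidates. The share of anthers responding is no higher, so the gain lies in getting embryos, which take about one month against two for callus.

**What should she therefore prepare?**

She should reproduce the whole medium, because a partial version might miss the change that counts. It contains 2.2 g/L MS with vitamins, 15 g/L sucrose and 2 mg/L zeatin riboside, set with 7 g/L Gelrite. Her anthers should measure 5.5–6 mm, when vacuolate microspores are most plentiful.

**How should she choose for each line?**

She should plate anthers from the same buds on both media, treat them equally, and count embryos and callus independently at one and two months. Haploidy, or near-total loss of donor heterozygosity in diploids, confirms microspore origin. If the low-sucrose medium gives more such embryos, she adopts it. If not, she stays with the standard and regenerates its callus.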